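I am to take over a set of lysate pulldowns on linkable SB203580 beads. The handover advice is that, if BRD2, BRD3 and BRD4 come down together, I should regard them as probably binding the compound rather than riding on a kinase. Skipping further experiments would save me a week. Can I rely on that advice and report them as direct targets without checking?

I can rely on it only for a provisional label. Diverse kinase ligands enrich this trio, and LY294002 binds BRD4 directly. With SB203580, enrichment is less secure and bromodomain binding remains unproven. Seeing all three settles nothing, since BRD3 also associates with a CDK9-containing complex.

I need one lysate split among bare beads and SB203580 beads with vehicle, saturating JQ1 or MgATP. Direct binding gains support if JQ1 removes the enriched BET proteins but not the suspected kinase, and MgATP does the opposite. I'll write "putative direct binders, indirect capture not excluded" and run those blots.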